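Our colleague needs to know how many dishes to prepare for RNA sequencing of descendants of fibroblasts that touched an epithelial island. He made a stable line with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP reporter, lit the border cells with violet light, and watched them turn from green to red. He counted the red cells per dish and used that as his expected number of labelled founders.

That count cannot set the number of dishes, because doubly flanked Cre can redden without ever switching the reporter. He should rebuild with full-length Cre at the free N-terminus, then one PhoCl, then two ERT2 domains, so that a single cut releases the enzyme. He should induce weakly for 24 hours, wash and illuminate promptly, since leak would put distant fibroblasts into his sample. Evidence on these layouts is sparse, so he should count reporter-positive cells in lit and unlit induced dishes after five to six days, and scale up from the difference.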